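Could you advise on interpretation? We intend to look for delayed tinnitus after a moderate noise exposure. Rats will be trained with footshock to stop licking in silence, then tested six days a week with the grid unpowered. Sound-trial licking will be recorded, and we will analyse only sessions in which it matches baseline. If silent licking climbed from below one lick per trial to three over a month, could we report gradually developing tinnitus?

A general rise in thirst or activity is the usual objection, but your matching of sound-trial licking guards against it. My concern is that time since exposure is also time since the last penalty. When a suppressed action goes unpunished, it returns, and that return can look just like a developing disorder.

Your unpowered grid would release licking specifically in silence, so the sound trials would not warn you. Even rats given no noise can reach three licks per silent trial without shock. The climb would therefore not establish tinnitus, and its timing might reflect only how quickly your rats learn the new rules.

Please keep the grid powered on the final training schedule, and add shams on the same settings. Tinnitus-like licking can outlast this much punishment, whereas healthy rats remain suppressed. Use each rat's minimum effective one-second shock, leave the first two seconds of silence unpunished, and shock at most half of silent licks. Limit shocks to two per preceding band and ten per session. A rise in exposed rats would support your interpretation if those shams stayed within their baseline cutoff.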